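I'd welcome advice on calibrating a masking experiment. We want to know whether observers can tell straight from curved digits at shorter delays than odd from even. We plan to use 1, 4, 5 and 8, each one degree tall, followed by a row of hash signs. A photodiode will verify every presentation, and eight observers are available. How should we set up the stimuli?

People usually worry about dropped frames, but your photodiode will catch those.

I would look instead at whether your categories differ in some unintended respect that affects success. A score adds up all its causes, and the intended one tends to get the credit or blame. Food scientists meet this when heat-set legume gels crush easily: the protein network looks weak, although trapped bubbles are probably responsible.

Your hash signs are made of straight strokes, so they may bury 1 and 4 more thoroughly than 5 and 8. An apparently empty trial would then be evidence for "straight". It says nothing about parity, because one of the pair is odd and the other even. Shape would probably reach criterion at a shorter delay, even with no head start in processing.

A common mask doesn't ensure a fair comparison, so calibrate detection of each item rather than pooled classification. Ask only "present or absent?", leave half the trials blank, and jitter the mask. Interleave delays from chance to ceiling, then calculate each observer's d′ for each digit against the shared blanks, with bootstrap intervals. Where digits differ at intermediate delays, change their stroke width or contrast and retest. Give each digit its final settings in both judgements. This ought to remove the guessing advantage, though direct evidence is lacking, so inspect the main experiment's errors by digit.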